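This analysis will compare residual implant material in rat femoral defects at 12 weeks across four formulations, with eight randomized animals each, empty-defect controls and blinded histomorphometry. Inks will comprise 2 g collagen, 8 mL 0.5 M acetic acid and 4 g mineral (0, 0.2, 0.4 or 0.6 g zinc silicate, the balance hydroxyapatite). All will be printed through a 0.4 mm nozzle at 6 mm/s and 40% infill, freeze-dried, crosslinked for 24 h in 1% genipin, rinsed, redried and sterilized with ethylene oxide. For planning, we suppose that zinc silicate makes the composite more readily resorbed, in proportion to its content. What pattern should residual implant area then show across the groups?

Residual implant area should fall stepwise, being greatest with hydroxyapatite alone and progressively smaller at 5%, 10% and 15% zinc silicate in the mineral phase. We will test for a linear trend across the four formulations, with each animal as one observation. Empty defects contain no implant and serve as the healing reference.

The same pattern could arise if zinc silicate made the scaffolds substantially more porous, giving fluid and cells better access. However, the large pores are set by the nozzle and infill, and the fine pores mainly by liquid content and freeze-drying, all of which the groups share. Zinc silicate also replaces hydroxyapatite gram for gram. With densities of roughly 4 and 3.2 g/mL, respectively, the largest substitution changes solid volume by about 0.04 mL in nearly 11 mL of ink. That shifts porosity by under one percentage point, far too little to explain a difference detectable with eight animals per group.

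A graded fall in residual area will therefore be read as zinc silicate making the composite more resorbable.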